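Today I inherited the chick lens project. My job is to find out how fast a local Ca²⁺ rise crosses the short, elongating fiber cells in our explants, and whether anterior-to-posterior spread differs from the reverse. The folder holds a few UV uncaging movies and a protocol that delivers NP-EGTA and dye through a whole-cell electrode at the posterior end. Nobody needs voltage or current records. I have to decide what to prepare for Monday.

The default would be to keep patching, which gives me known concentrations but connects one end of the cell to a reservoir of chelator. Native buffers wash out while unphotolyzed NP-EGTA keeps arriving, probably draining any signal that approaches. I could underestimate speed severalfold and mistake my electrode position for lens polarity. Patching mid-cell is untested and would leave the sink in the path I am timing. I will therefore load esters and keep the cells intact.

First I need NP-EGTA AM and Fluo-4 AM, each at 4 mM in DMSO. On Monday, just before use, I will bring each to 20 µM in DMEM containing 250 µM sulfinpyrazone, which helps retain the dye. The explants get 40 minutes at 37°C and three L-15 rinses, then go directly onto the microscope at room temperature. Neighboring fibers will load too, so I should book the confocal.

After collecting baseline frames, I will put a roughly 5 µm UV spot on the anterior or posterior end. I will try 5 ms and extend it only enough to detect a response at the other end. For each pixel I will compute (F − F₀)/F₀, using its preflash average as F₀, and map that over position and time. The slope of distance against half-rise time will be my speed.

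With internal concentrations unknown, I must compare responses of similar size from the same batch. Plateaus that lengthen as responses grow would suggest saturation, so I would reduce the flash. A late peak away from the spot would suggest store release, since diffusion alone should keep the maximum where I flashed.

The recipe comes from rodent hair cells and may need tuning. The sink is only an inferred mechanism, and esters add buffering too. I will trust an asymmetry in the old movies only if unpatched cells reproduce it.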